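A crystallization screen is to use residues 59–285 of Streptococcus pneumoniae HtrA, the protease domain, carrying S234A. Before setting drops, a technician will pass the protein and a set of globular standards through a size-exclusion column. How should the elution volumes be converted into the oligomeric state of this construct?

A size-exclusion trace arises because small particles enter more of the resin's pore space than large ones and so emerge later. The accessible fraction is K = (Ve − V0)/(Vt − V0), where Ve is the elution volume, V0 the void volume and Vt the bed volume. For similarly shaped proteins within the resin's range, K falls roughly linearly with the logarithm of mass.

Fit the standards to K = a − b log10(M). Rearranging gives the sample's apparent mass, M = 10^((a − K)/b). Dividing by the chain mass, roughly 25 kDa here, gives the number of subunits.

Could the mutation distort that number? It does in the full pneumococcal ectodomain, where S234A adds a hexamer peak that the monomeric wild type lacks. That construct needs active wild type run alongside as the reference. Residues 59–285, however, comprise only the protease domain, which remains monomeric with or without the substitution.

Size the mutant by itself as planned, read a ratio near one as a monomer, and take that peak into the screen.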